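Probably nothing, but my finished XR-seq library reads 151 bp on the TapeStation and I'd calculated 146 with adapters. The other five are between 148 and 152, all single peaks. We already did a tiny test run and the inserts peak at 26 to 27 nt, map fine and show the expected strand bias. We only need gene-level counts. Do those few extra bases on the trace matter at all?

No, those few bases don't matter. A reading of 151 bp against an expected 146 is about 3% off, within the TapeStation's normal sizing error, and six single peaks between 148 and 152 bp are nicely consistent.

Your test run measures the inserts directly, and 26 to 27 nt reads with good mapping and the expected strand bias are what you want from XR-seq. Go ahead and pool the libraries for the full run.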